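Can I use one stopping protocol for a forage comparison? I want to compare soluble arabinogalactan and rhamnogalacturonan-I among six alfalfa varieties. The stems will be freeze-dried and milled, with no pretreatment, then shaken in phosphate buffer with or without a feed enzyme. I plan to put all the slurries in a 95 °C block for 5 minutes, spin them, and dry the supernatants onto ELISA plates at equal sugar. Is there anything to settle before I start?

Find out whether the hot block changes your answer. When un-pretreated switchgrass or corn stover is incubated without enzyme, that same heating substantially cuts the signals for both of your glycans in the liquid. The glycans might be precipitating along with attached proteins, or heat might free other carbohydrate that takes up part of each well's fixed sugar load.

Alfalfa in phosphate, with or without enzyme, will not necessarily behave like those grasses. However, your present design could not tell you if it did. Heating the controls makes the handling consistent while leaving you with no unaltered reference.

Run this pilot first:

1. Set up duplicate incubations of your alfalfa, both with and without enzyme.
2. At the end, mix each slurry well and divide it in two, solids included.
3. Hold one portion at 95 °C for 5 minutes and put the other on ice.
4. Clarify both, keeping the unheated portion cold, and measure total sugar.
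5. Coat equal sugar per well and compare the portions using one arabinogalactan antibody and one rhamnogalacturonan-I antibody.

If the portions agree, your protocol can stay. If the enzyme-free samples lose signal, get your buffer-soluble profiles from liquid that has been clarified cold and frozen without heating.

A drop in the digests takes more care. I would try 5 minutes on ice, followed by a refrigerated spin and freezing, but would not count on it yet. Cold does not destroy the enzyme, which could become active again in the drying wells. Add your feed enzyme at its working concentration to clarified control liquid just before coating, and check both signals against the same liquid without the addition. If they hold steady, use the cold procedure for digests and controls alike.

Do the split on your alfalfa now, and hold the six-variety run until one of the two procedures has passed its check.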